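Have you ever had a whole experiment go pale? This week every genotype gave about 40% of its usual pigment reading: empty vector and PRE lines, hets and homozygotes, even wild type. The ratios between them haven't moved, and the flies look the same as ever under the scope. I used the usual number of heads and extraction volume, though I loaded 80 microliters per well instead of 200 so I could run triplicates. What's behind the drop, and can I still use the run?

The drop almost certainly comes from the smaller volume in the wells. A plate reader measures down through the liquid, so absorbance scales with depth, and 80 divided by 200 is exactly your 40%. That also explains why every genotype fell together while the flies look normal.

You can use the run, and comparisons within the plate stand as they are. To compare it with earlier runs, subtract a blank of 80 microliters of extraction solvent, then multiply by 2.5. Subtract first because the plastic's contribution doesn't shrink with volume. The meniscus makes that conversion approximate, so expressing each sample relative to the empty vector control on its own plate is better for pooling across weeks.

Do look at your palest samples, probably the PRE homozygotes, since they now sit closer to background. If they aren't clearly above extract from white-eyed flies, repeat them before quoting a fold repression.

For a quick confirmation, read one extract at 80 and 200 microliters on the same plate, with matching blanks. The 200 microliter well should return to its usual value. If it is still low, make fresh solvent and check that the reader is at your usual wavelength, typically 480 nm.

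Next time, half-area 96-well plates will let you keep the triplicates, since 80 to 100 microliters gives about the same depth as 200 in a standard well. Otherwise, I'd go back to one 200 microliter well per extract and prepare three independent batches of heads, which captures variation between flies as well as pipetting error. Keep the plate covered until you read it, because small volumes of alcoholic solvent evaporate quickly.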